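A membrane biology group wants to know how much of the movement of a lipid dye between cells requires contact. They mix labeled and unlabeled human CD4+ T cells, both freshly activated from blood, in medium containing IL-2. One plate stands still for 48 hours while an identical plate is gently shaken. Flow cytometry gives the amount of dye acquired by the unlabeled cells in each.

Write transfer as T = C × A, a simplified model in which C represents contact and A the contribution of activation. Then T(shaken)/T(static) = [C(shaken)/C(static)] × [A(shaken)/A(static)]. The transfer ratio measures contact alone only if A stays constant. Yet agitation can lower surface CD25 and ICAM-1 even in IL-2, so expect a weaker activation state.

Therefore, measure d = log2(shaken intensity / static intensity) for each marker and donor. Negative values mean lost transfer cannot be assigned wholly to lost contact. Findings vary between laboratories, so establish the sign in your cultures.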